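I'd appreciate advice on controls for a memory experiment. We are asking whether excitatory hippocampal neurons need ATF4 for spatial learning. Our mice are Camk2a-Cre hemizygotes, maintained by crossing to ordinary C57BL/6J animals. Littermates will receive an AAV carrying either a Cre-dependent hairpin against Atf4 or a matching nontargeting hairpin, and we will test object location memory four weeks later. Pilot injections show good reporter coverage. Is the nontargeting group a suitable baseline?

A control reveals the effect of losing ATF4 only if it has normal ATF4 to begin with. That can fail when loxP sites sit inside the gene. The floxed allele MGI:4360510 reportedly behaves as a null without Cre because its cassette breaks the first splice donor. Untested floxed lines therefore call for junction sequencing and an induced-protein comparison against wild types.

Your mice have two unmodified Atf4 copies, and the recombination sites are in the vector. That concern does not apply, so use the nontargeting group as planned.

1. Randomize littermates between vectors, balancing sex and age.
2. Match capsid, dose, volume and injection coordinates.
3. Confirm that ATF4 protein falls in transduced tissue, under conditions where it is detectable in controls.
4. Score behavior blind, and record locomotion and total exploration.
5. Verify injection placement using exclusion rules set beforehand.
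6. Compare discrimination scores with the mouse as the unit, and confirm any effect with a second hairpin to guard against off-target activity.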